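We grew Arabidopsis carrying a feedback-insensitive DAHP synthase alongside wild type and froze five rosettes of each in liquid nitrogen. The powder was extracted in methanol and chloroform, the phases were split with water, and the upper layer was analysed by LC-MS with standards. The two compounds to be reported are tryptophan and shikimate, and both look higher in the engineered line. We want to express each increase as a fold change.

Most people would convert peak areas to amounts, normalise to fresh weight and divide the engineered mean by the wild-type mean. To see whether that holds, consider where a signal comes from:

Measured amount = recovery × (original amount + amount formed during handling).

Standards can account for recovery, so the question is whether anything forms during handling. For phenylalanine it would. Plants with deregulated DAHP synthase can accumulate arogenate, and about half of that becomes phenylalanine when the phases are split with water. Measuring phenylalanine in such plants requires a pH 10 partition, an alkaline extract and chromatography that resolves the two compounds.

Here, however, the targets are tryptophan and shikimate. Arogenate breakdown produces neither, so that source contributes nothing, and the equation reduces to:

Measured amount = recovery × original amount.

The water extraction is therefore suitable. Quantify each compound against its standard curve, correct for recovery and tissue weight, and report the ratio of genotype means with a confidence interval. There is no need to extract again.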